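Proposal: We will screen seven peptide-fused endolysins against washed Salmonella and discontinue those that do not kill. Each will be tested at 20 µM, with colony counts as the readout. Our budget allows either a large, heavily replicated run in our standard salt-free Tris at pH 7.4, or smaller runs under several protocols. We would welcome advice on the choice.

Review: The familiar objection that turbidity misses killing doesn't apply, since you count colonies. My concern is that the first design gives seven distinct proteins only one environment. Candidates differ in where they work, so a common setting underrates those it fits poorly. Semaglutide, for instance, can fail to protect injured newborn mouse brains at a dose that suits a related drug, probably through low blood sugar.

Your fixed setting is the buffer, and it could cost you a good lead. Though the evidence is limited and unexplained, a fusion can fail in exactly that Tris yet kill in HEPES at equal pH, or in Tris at 8.0.

Please take the second design, specifying both buffers at 20 mM, each at pH 7.4 and 8.0. Count at 0, 1, 3, 6 and 12 hours against matched controls before discontinuing anything.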